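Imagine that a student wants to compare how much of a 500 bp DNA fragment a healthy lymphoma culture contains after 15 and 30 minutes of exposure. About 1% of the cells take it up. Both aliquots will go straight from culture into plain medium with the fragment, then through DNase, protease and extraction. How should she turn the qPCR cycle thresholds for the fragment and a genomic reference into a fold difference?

With doubling each cycle, starting copies are proportional to 2^(−Ct). Fragment per genome is therefore proportional to 2^(−ΔCt), where ΔCt = Ct(fragment) − Ct(reference).

This quantity sums all cells. It can mislead about pathways when endocytosis inhibitors raise the total in a population where few cells take up DNA. These aliquots receive no drug and differ only in exposure time, so the standard comparison applies.

Dividing one quantity by the other gives 2^(−ΔΔCt), where ΔΔCt = ΔCt(30 minutes) − ΔCt(15 minutes). She should report this as the fold difference in protected DNA.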